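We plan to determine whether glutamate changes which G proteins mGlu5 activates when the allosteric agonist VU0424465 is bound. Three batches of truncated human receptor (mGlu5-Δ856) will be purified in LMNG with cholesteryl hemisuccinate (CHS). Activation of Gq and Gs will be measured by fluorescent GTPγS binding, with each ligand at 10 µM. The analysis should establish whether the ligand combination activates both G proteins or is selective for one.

Selectivity will be judged in lipid. In LMNG/CHS, this construct activates Gs with VU0424465 alone, while adding glutamate abolishes that response and increases Gq activation. The same combination does activate Gs in bicelles. Agreement among three batches in detergent would therefore give false confidence that Gs is excluded.

Each batch will be divided between LMNG/CHS and 12% bicelles of DMPC:CHAPSO at 2.8:1. Both G proteins will be tested with no ligand, each ligand singly and the combination, alongside a receptor-free bicelle blank. Reactions will contain 20 nM receptor, 100 nM heterotrimer and 100 nM BODIPY-FL GTPγS, and will be read for 10 minutes at 15 °C.

Gs activation in bicelles rules out complete exclusion. It leaves room for a Gq preference, since bicelles might simply lift all coupling enough to expose a weak response. We will therefore calculate background-corrected Gs:Gq ratios in bicelles, and report a shift toward Gq only if the ratio is reproducibly lower for the combination than for VU0424465 alone.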